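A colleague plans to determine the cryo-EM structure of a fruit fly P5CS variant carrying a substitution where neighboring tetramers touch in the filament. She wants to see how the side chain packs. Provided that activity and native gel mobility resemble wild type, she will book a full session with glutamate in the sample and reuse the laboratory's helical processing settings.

Those checks cannot justify the settings. The P422L interface variant of human cystathionine beta-synthase can pass both, yet without ligand it shows no filaments on grids. Something similar is conceivable for P5CS, and tracing would then overlook the free tetramers.

She should take a few cryo-EM images of variant and wild type at equal concentration, in one buffer, under her intended collection conditions, with and without glutamate. Should only wild type show filaments, I would try tetramer-sized blobs, a box 1.5–2 times the tetramer's length, a larger pick for pairs and no helical symmetry. I recommend booking the screen first.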